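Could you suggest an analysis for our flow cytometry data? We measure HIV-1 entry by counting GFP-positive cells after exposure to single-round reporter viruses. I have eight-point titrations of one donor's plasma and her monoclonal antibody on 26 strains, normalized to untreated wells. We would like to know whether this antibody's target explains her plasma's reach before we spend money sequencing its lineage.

Look first at how many cells stay green at the highest doses. Some antibodies block only part of each virus population, so inhibition might settle at 40% however much you add. An IC50 analysis calls that strain resistant and could steer you away from the right lineage.

1. Fit inhibition at concentration c as T/[1 + (m/c)^h], estimating the ceiling T, midpoint m and slope h.
2. If several ceilings sit around or under 50%, use absolute IC20 throughout, calculated as m × [20/(T − 20)]^(1/h). Keep IC50 if inhibition is nearly complete.
3. Accept strains with T above 20 that reach 20% at tested doses, repeatably and dose-dependently.
4. Run irrelevant and weak antibodies with identical strains, doses and gates. The former should never reach 20%, and the latter should stay narrow. This cutoff has little evidence behind it, so raise it if control noise crosses it.
5. Compare antibody and plasma positives, and compute Spearman's correlation between IC20 and plasma ID50, tying resistant strains as least potent.

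Good overlap and a strongly negative coefficient favor a common target. Confirm that existing epitope mutants resistant to the antibody also lose plasma sensitivity.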